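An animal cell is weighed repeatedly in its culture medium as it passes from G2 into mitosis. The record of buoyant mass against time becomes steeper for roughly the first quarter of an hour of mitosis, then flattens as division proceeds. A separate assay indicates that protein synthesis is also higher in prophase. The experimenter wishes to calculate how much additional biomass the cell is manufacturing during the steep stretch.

The steep stretch coincides with the time when animal cells swell by roughly 10–20%. Although water is almost neutrally buoyant, any solutes drawn in with it are weighed.

Over an interval t, a cell of mass M thus gains ΔM = Mgt + Q, where g is its specific net biosynthetic rate and Q is the swelling-associated mass. The apparent rate is g + Q/(Mt). Because t is short, a tiny Q matters. With a nine-hour doubling time, gt is about 2% over 15 minutes, and Q/M of 0.3% raises the apparent rate by around 15%. Higher protein synthesis does not imply that Q is zero, since both can occur together.

Isolating g therefore means removing Q while showing that synthesis is undisturbed.

First, record mass about once a minute under vehicle or EIPA, a sodium–proton exchange blocker. Try 10 µM, applied one to four hours before mitosis and kept present. Accept the dose only when volume or density shows swelling suppressed and G2 growth is retained. Confirm entry times independently if the marker relies on swelling.

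Second, estimate slope divided by mean mass for G2's closing 30 minutes and mitosis's opening 15. Sliding fits spanning 4–10 minutes should place the slowdown towards metaphase outside that window.

Third, form each cell's mitotic-to-G2 ratio. The inhibited mean approximates g(mitosis)/g(G2), and the vehicle mean exceeds it by approximately Q/[Mt × g(G2)].

Fourth, test whether EIPA changed translation, using ten-minute O-propargyl-puromycin pulses in both conditions. Express the signal of phospho-histone H3 and cyclin A double-positive cells relative to G2 in each sample, without arresting cells.

If translation holds and the excess goes, assign it to swelling and state translation separately. If both decline, the equation stays unresolved. If the excess remains despite verified inhibition, a higher g is more credible. Near-zero anaphase accumulation should persist regardless.

Support for this approach is narrow, ion uptake remains a hypothesis, and EIPA affects pH and macropinocytosis. Measure Q for each stock, and remember that secretion is not corrected.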